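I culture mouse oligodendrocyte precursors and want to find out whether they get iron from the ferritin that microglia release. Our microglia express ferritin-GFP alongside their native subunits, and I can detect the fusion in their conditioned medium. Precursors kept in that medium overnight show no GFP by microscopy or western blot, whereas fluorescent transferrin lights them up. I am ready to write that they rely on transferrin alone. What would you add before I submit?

That sentence could dismiss a real iron source. Calculate label per iron atom as tags per carrier divided by iron atoms per carrier. Transferrin gives something near 1:1, while a mixed ferritin cage with a few tags and up to 4,500 atoms gives nearer 1:1,000. The same delivery could look a thousand times dimmer. GFP might also obstruct receptor binding, which antibody amplification would not fix. Neither explanation is established, so ask whether untagged ferritin relieves iron starvation.

1. Prepare iron-starved precursors with working endocytosis. This matters most, because replete cells have nothing to recover from. Try mild deferoxamine treatment, wash it out, and confirm that they remain viable and internalize transferrin.
2. Grow untagged microglia with added iron or a chelator. Wash them thoroughly, then collect their secretions in serum-free, transferrin-free medium.
3. Give precursors each conditioned medium or fresh medium alone. Use iron-loaded transferrin as the positive control. Pilot 24 and 48 hours, letting the controls determine the duration.
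4. Measure transferrin receptor mRNA by quantitative PCR and IRP2 protein by blot. Both should fall when usable iron arrives.
5. Test ferric ammonium citrate at matched iron, and conditioned medium immunodepleted of any transferrin. Confirm that the same depletion abolishes rescue by your positive control.
6. Include starved recipients with impaired endosomal trafficking, which should resist rescue.
7. Compare purified loaded ferritin with iron-free ferritin, heat-denatured loaded ferritin, free iron, and buffer. Intact loaded protein should work best.

Ferritin is implicated if both markers drop below medium-only values, and the effect requires iron-fed microglia, survives transferrin removal, and is not matched by free iron. Cultured cells may use iron salts readily, in which case the source remains unresolved.

Even a clean result is indirect. It leaves other secreted carriers possible and proves neither endocytosis nor uptake by healthy precursors. For now, describe your GFP result as inconclusive.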